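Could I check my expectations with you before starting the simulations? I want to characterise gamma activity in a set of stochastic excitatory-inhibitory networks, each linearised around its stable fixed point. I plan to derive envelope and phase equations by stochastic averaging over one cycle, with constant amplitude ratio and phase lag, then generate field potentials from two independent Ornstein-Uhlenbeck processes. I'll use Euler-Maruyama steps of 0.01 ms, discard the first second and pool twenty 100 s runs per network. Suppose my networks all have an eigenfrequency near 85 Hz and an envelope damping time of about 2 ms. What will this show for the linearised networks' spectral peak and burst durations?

I'll start by comparing the timescales. At 85 Hz a cycle lasts about 11.8 ms, while the envelope relaxes in 2 ms. The damping rate, 500 per second, nearly equals the angular frequency, 534 radians per second, and a disturbance retains only about 0.3% of its amplitude after one cycle.

That makes me doubt the averaging, which needs amplitude and phase to change little within a cycle. With damping times of tens of milliseconds I would accept it. Here, noise renews the state several times per cycle, so the excitatory-inhibitory amplitude ratio and phase lag fluctuate widely, and the discarded terms are comparable to those retained. Small steps and long runs will only make the approximation's output more precise.

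I can estimate how much this matters. Two independent Ornstein-Uhlenbeck processes on an 85 Hz carrier give Lorentzians with half-widths of about 80 Hz. Their positive- and negative-frequency parts overlap, leaving a shallow hump near 80 Hz, only about 1.3 times the zero-frequency power. The unreduced spectrum also depends on the coupling and on which population receives the noise. With these same eigenvalues, its maximum could lie anywhere from roughly 30 to 115 Hz, a difference the reduction erases. Envelope excursions will typically last a few milliseconds, less than one cycle, so I could hardly call them gamma bursts.

I therefore expect a very broad hump near 80 Hz and mostly sub-cycle events, neither of which reliably gives the linearised networks' spectral peak or burst durations. Those networks are too heavily damped to sustain gamma bursts. I would calculate their exact spectra from the Jacobian and noise covariance, then simulate the original two-variable linear equations for event durations, bearing in mind that narrow gamma filtering can create apparent bursts. I would reserve the envelope reduction for networks whose damping time spans at least a cycle or two.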